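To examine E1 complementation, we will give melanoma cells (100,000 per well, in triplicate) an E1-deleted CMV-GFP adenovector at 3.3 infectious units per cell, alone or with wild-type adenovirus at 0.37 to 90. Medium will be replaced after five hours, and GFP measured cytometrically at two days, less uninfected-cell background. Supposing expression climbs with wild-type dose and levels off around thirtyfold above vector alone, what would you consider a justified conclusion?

At 3.3 infectious units per cell, Poisson statistics predict that about 96% of cells receive vector, provided the titre applies to this melanoma line. Wild-type coverage rises from about 31% at 0.37 to nearly complete at a few units per cell. A rise followed by a plateau therefore fits increasing coinfection and then saturation of helper function or cellular capacity.

One concern is that E1A can stimulate the CMV promoter, raising GFP without any copying of the vector. This could plausibly contribute severalfold. Genome amplification more readily explains thirtyfold, but fluorescence cannot apportion the two, and both reflect functions supplied in trans.

Secondary spread is another possibility, but two days allows little more than one replication cycle, leaving progeny little time to produce GFP. It is unlikely to account for much of the increase.

Provided the bright cells remain on the cytometer's scale, the justified conclusion is that wild-type coinfection increases vector expression in a dose-dependent, saturable manner, by about thirtyfold, consistent with E1 complementation in trans. The figure describes expression only. A claim of vector replication would need GFP-specific qPCR comparing genome copies at five hours and two days.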